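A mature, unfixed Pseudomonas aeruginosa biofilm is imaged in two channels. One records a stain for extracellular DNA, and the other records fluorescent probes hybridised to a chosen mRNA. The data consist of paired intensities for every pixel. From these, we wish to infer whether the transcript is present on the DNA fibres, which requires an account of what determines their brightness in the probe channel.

Write background-subtracted signal as S ∝ R × A(d) × F(d), where R is the original fibre RNA, F the fraction retained, A the accessible share of that, and d the DNase I dose. Bound DNA blocks probes, so A(0) is nearly zero, and darkness says little about R. Digestion raises A but lowers F, so signal peaks at partial digestion. Therefore, pretreat with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme (30 minutes, 37°C), then hybridise. Use the smallest d giving distinct signal on continuous fibres, generally 0.05–0.1, and hold it constant across samples and controls.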